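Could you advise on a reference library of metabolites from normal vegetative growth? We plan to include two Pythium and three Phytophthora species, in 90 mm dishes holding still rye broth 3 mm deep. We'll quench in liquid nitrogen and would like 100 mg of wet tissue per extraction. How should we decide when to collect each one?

Your word "normal" assumes that the food stays adequate until collection. Where nobody checks that, the effects of underfeeding get attributed to whatever is being compared. Nematode researchers risk this with high doses of auxin from ethanol stocks: for reasons unknown, the worms' bacterial food grows poorly, and hunger can be confused with the protein removal that auxin is meant to trigger.

You are comparing species, and their free amino acids are the food at risk. Wait for big mats and your library will record starvation profiles as species traits.

Let the amino acids in the spent broth decide. Half may be gone at 20% coverage, and a fast Pythium can finish nearly all the rest in a day. Neither increasing mass nor leftover sugar will warn you. Sample each species between 10% and 80% coverage, filter, precipitate protein, and run an amino acid analyzer against unused broth of the same batch. Collect while about half or more remains, pooling mats to reach 100 mg, and report the residual concentration for every dish.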